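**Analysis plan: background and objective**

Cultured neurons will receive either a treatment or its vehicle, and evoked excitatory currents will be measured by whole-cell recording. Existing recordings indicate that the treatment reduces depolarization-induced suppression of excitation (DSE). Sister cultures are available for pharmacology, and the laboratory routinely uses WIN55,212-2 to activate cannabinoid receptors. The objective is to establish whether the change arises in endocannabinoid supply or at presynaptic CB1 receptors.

**Rationale.** The primary comparisons will use 2-AG and THC. WIN can yield an unchanged curve, EC50 included, when CB1 function is too weak to sustain DSE. This probably reflects receptor reserve, which benefits efficacious agonists far more than partial ones.

**Procedure.**

1. We will bypass synthesis by applying roughly 0.1–10 µM 2-AG to treated and control sister cultures. We anticipate a control EC50 around 0.4 µM and will adjust concentrations until both curves plateau.
2. We will apply the partial agonist THC at roughly 0.01–1 µM. Stimulation will be at 0.1 Hz, because higher rates reduce inhibition by partial agonists.
3. WIN will serve as a comparator at the same rate.
4. Inhibition will equal 100 × (1 − drug amplitude/baseline amplitude). We will compare EC50s and maxima from logistic fits. Responses too small to fit will be analyzed by two-way ANOVA across shared concentrations.
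5. If 2-AG is less effective, we will repeat a submaximal concentration after blocking breakdown with 1 µM JZL184. Prolonged DSE will confirm the block, and a remaining deficit will argue against accelerated degradation.
6. We will assess specificity at adenosine A1 receptors, using the partial agonist capadenoson at 30 nM and the full agonist cyclopentyladenosine at 10 nM.

**Decision rules.** Weaker 2-AG and THC responses will indicate impaired CB1 signaling, even with normal WIN responses. Reduced DSE with all three responses preserved will point toward supply. A normal WIN curve alone will leave the site unresolved.

**Limitations.** We will claim reduced function rather than fewer receptors, since simple receptor loss should also shift WIN's curve and ligand-specific coupling changes remain possible. Inhibitory synapses can carry much more CB1 and will be tested separately. Because prior evidence is sparse and inconsistent, we will use the matched curves to check whether the agonists diverge in our system.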